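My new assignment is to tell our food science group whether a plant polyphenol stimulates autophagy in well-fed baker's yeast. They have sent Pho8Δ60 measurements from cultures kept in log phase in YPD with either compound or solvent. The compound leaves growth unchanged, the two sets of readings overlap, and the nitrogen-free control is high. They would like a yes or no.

A quick "no" could discard a real inducer. Both cultures divide fast enough to dilute activated reporter toward background, a handicap the starved control doesn't share.

I'll give compound and solvent cultures 200 mM hydroxyurea, then compare activity per milligram of protein initially and after four and eight hours. I'm looking for accumulation with compound while solvent stays at baseline. Using this for chemicals extrapolates from one Atg13 mutant, so I'll check that growth slows and that hydroxyurea alone preserves Sch9 phosphorylation, my TORC1 readout. Until then, my answer is "inconclusive."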